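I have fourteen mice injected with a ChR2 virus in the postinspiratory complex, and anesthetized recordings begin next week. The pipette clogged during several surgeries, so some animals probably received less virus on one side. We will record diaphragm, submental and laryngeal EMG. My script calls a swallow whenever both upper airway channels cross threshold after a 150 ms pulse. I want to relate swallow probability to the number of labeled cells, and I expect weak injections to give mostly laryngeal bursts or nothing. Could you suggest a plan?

Change the swallow rule before you record. A weak, one-sided injection need not silence the submental muscles. It can produce clear bursts on both channels, with the laryngeal peak first and all activity contained within the light pulse. Your script would count these as swallows, inflating probability in the poorly labeled mice and blurring the relationship you want to measure.

Begin each session with water swallows to learn that mouse's normal timing. If water fails, check whether the animal is too deeply anesthetized.

Next, replace the single pulse length with 40, 80, 120, 160 and 200 ms, giving 25 of each across the respiratory cycle. Cover inspiration and early postinspiration well, because failures late in expiration tell you little.

Have the script compute lag = laryngeal peak time − submental peak time, and record whether activity continues after short pulses. Then fit burst duration = intercept + slope × pulse duration for each response pattern within each mouse.

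Give it four outputs. Swallows have a positive lag, continue beyond short pulses and have a slope close to zero. Atypical mixed responses have distinct bursts in both muscles, a negative lag and a positive slope. Laryngeal activation also lengthens with the light but is mostly laryngeal. Trials with nothing evoked are no response. Send borderline traces for manual review, since laryngeal activation can carry some submental signal.

Verify the timing rules on the water trials, and leave size matching out. Real light-evoked swallows may reach only half the submental amplitude.

Finally, ask someone who has not seen the recordings to count cells on each side. Plot response type against both the total and the imbalance, and present mice with atypical responses separately.

The link to expression is provisional, and your clogged injections may confound low count with asymmetry. Comparing unilateral and bilateral light in your well-labeled mice would help separate the two.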